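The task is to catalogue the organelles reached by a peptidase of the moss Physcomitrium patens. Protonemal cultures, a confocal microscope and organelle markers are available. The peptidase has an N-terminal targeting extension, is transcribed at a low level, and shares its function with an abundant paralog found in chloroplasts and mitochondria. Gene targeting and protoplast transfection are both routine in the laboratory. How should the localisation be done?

The design turns on the unequal expression of two proteins with one function. Where such a pair exists, normal cells may display only some of the weaker partner's destinations, however sensitive the imaging. The reason is unknown, and support comes from just one flowering-plant pair, so its relevance to moss must be tested.

For this peptidase, the obvious experiment in wild type might light up chloroplasts alone. The catalogue would then omit mitochondria, where the paralog gives good reason to look.

Since the paralog's presence may conceal a compartment, build its removal into the experiment. Prepare a verified single knockout, preferably one that grows normally. Fuse a fluorescent protein to the peptidase's C terminus, and set up three transfections: the native-promoter fusion in wild type, the same fusion in the knockout, and a strong-promoter fusion in wild type. Include the tagged paralog to confirm that both organelles can be seen. Image after about a day, keeping settings equal between genotypes and exposing for the fainter organelle. Treat an extra location as supported if both the knockout and strong expression reveal it, and record those conditions in the catalogue.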